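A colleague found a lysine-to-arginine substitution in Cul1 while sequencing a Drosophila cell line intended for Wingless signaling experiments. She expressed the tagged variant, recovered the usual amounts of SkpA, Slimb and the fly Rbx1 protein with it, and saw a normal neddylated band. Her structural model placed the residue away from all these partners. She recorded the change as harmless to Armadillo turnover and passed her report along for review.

The report establishes that the ligase assembles, but its conclusion also requires that Slimb captures Armadillo. A conservative cullin change outside known interfaces can weaken substrate binding while passing all her checks, so a ligase scored as fully active could have no detectable effect. I recommend the following work, especially the second and fourth items.

1. Compare empty vector, wild-type Cul1 and the variant at matched Cul1 and Slimb expression. Titrate to a nonsaturating dose at which wild type clearly lowers Armadillo. With S as normalized Armadillo abundance, calculate (S_vector − S_variant)/(S_vector − S_wild-type). One means normal activity and zero means no effect. If wild type does nothing, the ratio is meaningless.

2. Pull down Slimb in all three conditions and compare Armadillo recovered per Slimb. Inhibit the proteasome briefly beforehand to equalize inputs, since substrate accumulating behind a failed ligase can disguise weak binding.

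3. Read the existing assembly blots alongside that result. Reduced recovery would suggest an intact ligase that captures substrate poorly. Normal recovery with failed degradation would call for a ubiquitin transfer assay.

4. In the original line and several wild-type lines, deplete Cul1 and Slimb separately, and inhibit Shaggy, the kinase that marks the degron. Verify that each treatment worked. Armadillo should rise wherever the pathway operates, so no rise suggests that it was already off.

5. Measure Armadillo half-life, ubiquitination and mRNA, using a degron mutant as a negative control. If there is a defect, restore wild-type Cul1 to test causation.

The concern rests on qualitative evidence from one human cullin variant and one substrate, with no known structural explanation. Her variant may well be harmless, but for now the report should say that assembly is normal and function is untested.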